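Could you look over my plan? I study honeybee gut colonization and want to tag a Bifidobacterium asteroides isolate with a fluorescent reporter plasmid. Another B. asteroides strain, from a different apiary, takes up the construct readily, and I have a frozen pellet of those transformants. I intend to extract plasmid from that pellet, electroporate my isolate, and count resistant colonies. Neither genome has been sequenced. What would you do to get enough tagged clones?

Move your verified reporter into dam⁻ dcm⁻ E. coli and purify it there, then electroporate 0.5–1.5 µg per 100 µL of cells. Strains of one species can have different restriction systems, so the other apiary's strain may give no protection, and its methylation can make the plasmid perform worse than unmethylated DNA.

Evidence for this comes from few strains. To check yours, compare equal masses from both sources in one batch of your isolate, in triplicate, with a no-DNA control. Adopt the pellet's DNA only if it gives more colonies per microgram.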